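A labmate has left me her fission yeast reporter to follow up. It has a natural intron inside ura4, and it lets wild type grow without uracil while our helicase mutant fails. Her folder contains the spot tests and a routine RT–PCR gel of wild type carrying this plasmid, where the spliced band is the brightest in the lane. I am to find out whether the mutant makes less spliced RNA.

Cells need less spliced product to grow than a gel needs to show a band. A reporter that separates strains on plates can therefore look unspliced even in wild type, and then I would want a stronger one for the gel. Here, though, her wild-type lane already has a bright spliced band from this very plasmid, so a decrease has plenty of room to show. I'll keep the reporter and run both strains side by side under her conditions, with independent cultures, matched RNA input and controls lacking reverse transcriptase.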